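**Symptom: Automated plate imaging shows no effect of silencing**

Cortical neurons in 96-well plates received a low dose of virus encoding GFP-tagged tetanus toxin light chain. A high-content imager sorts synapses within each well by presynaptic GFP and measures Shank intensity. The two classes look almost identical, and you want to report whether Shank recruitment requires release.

Reporting that release is unnecessary could mistake diluted controls for a true null. Toxin levels too low to show GFP can still cleave VAMP2, so no gate guarantees active synapses.

Sparsely infect sister wells on the same day with toxin or matched reporter-only virus. Compare only GFP-positive synapses in both, treating wells as units and preparations as blocks. Check that overall activity is similar.

Evidence for this contamination is limited, so stain for uncleaved VAMP2 to see how often your GFP-negative terminals lack it relative to toxin-free wells.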